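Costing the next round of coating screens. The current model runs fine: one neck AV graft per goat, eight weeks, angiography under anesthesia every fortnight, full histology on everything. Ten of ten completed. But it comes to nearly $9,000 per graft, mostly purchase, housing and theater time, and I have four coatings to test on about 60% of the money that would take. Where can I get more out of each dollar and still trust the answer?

I'd use bench blood-loop testing to pick two coatings to implant. With an uncoated control, that's three groups instead of five, for 60% of the money.

Keep one graft per goat. Going bilateral is tempting, since most of your cost is per goat, but both jugulars can narrow within about four weeks, causing brain edema and losing the animal.

For more margin, replace interim angiograms with awake duplex, keeping the terminal one. Embed everything, but initially section only the venous anastomosis and midgraft. Keep eight weeks for comparability.

The jugular risk may not hold everywhere, so if you must go bilateral, pilot two animals for eight weeks with weekly scans of both veins and neurological humane endpoints, and budget for losses. Two shunts also increase cardiac load and involve both carotids. Spread the coatings and control across balanced pairings, randomize sides, and analyze with goat as a block. If the coatings release drug that could reach the other side, or the pilot goats struggle, stay unilateral.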